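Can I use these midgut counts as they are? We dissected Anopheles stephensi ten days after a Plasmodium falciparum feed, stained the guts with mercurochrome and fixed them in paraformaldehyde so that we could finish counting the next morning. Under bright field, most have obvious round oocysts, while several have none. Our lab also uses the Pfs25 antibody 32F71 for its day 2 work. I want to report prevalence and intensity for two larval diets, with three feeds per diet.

Yes, analyse them in the usual way. Paraformaldehyde becomes a concern when detection depends on 32F71, because that antibody apparently fails to recognise ookinetes after such fixation. Infected guts can then look blank, which is why early oocysts are stained unfixed. Your counts come from mercurochrome-stained day 10 oocysts seen by bright field. No antibody has to bind, so you can accept the zeros on intact, fully examined guts.

For each diet and feed, calculate prevalence as the number of guts with at least one oocyst divided by the number examined. Report intensity as oocysts per gut, state whether zeros are included, and plot the individual counts. Exclude damaged guts by the same rule in both groups.

To compare diets, use a binomial model for prevalence and a negative binomial model for counts, accounting for feed in each. Oocyst numbers are usually strongly skewed, and feeds often differ. Describe the result as infection at day 10, since these counts alone do not tell you how many ookinetes originally invaded.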